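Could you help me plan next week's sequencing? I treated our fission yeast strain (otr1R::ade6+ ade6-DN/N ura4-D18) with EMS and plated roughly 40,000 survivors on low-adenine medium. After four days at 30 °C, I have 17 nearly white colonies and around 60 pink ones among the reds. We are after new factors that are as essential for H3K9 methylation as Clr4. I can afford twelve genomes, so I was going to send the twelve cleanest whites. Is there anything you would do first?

I would draw your twelve from the pinks. With your ade6-DN/N allele, even clr4∆ is distinctly pink. Its familiar near-white look belongs to ade6-m210 strains. Your whites could be chaperone or transcription mutants, or could have silenced a pigment gene such as ade5, so their pallor does not show greater heterochromatin loss.

Restreak candidates beside the parent and clr4∆ ade6-DN/N under your screening conditions, and keep those matching clr4∆. Other labs report mixed results, so trust that control's shade. Then sequence isolates that lack H3K9me2 at both dg and tlh by ChIP.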